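Anyone seeding cells on printed spots of gene-delivery vector would expect a rinse to make things cleaner. I read today that it can increase contamination between spots instead, possibly because the moving liquid carries vector or loosely settled cells next door.

I also read about aerogel implants, whose stiff, porous slices stay on common adhesive slides until staining and then float off. The hole resembles an implant that the body has absorbed. Both methods seem to rely on adhesion that later liquid handling overcomes.

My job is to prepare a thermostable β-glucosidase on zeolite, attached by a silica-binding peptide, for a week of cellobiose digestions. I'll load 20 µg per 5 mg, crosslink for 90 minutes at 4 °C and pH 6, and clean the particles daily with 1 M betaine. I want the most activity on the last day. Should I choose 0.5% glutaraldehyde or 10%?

I too would be trusting a deposit to stay through later rinses. The enzyme is my vector or aerogel, and betaine is the liquid that dislodges it. At 0.5%, the particles could look fine after buffer washes, which the peptide survives unaided, and then shed enzyme at the first cleaning. Like the hole in the section, that loss would look like destruction. The array's answer is to skip rinsing, but I need reuse, so I need a firmer hold.

I'll choose 10%, because cold, short crosslinking at 0.5% leaves only about half as much bound activity after elution. Each pellet gets 40 µL of 25% stock and 60 µL of buffer, followed by three 500 µL washes. Before starting the week, I'll put an aliquot and an uncrosslinked control through three five-minute betaine rounds. Only the control should give active eluates.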